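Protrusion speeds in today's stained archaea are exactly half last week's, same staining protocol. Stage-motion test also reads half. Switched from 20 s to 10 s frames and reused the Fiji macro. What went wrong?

Your macro is almost certainly still assuming 20 s per frame. Things move half as far in 10 s, so dividing by the old interval gives exactly half the speed. The stage test halving too places the error in the measurement, so your cells and staining need no changes.

1. Check the timestamps in the original file to confirm that frames really were 10 s apart.
2. Search the macro for the interval. It may appear as 20, as 0.333 minutes or as 3 frames per minute. Look also for a line that sets the image properties, since that can overwrite the correct calibration on import.
3. Change it to the equivalent of 10 s and rerun the stage test, which should now return the commanded speed.
4. Reanalyse today's movies. Once you've confirmed the error, doubling the speeds also works, but rerunning corrects any durations and speed thresholds too.

If the macro has no fixed interval, open Image Properties and see whether the stack itself says 20 s. If that is right too, check the pixel size, because a change in binning or objective can also produce a factor of two.

There's no need to repeat the imaging. For future runs, have the macro read each file's interval or prompt for it, and print it beside the pixel size in the results. Last week's movies still need 20 s.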